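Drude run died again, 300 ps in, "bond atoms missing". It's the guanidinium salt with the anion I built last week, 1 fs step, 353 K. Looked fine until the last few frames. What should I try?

This is most likely a polarization catastrophe, with an anion Drude being pulled onto a guanidinium hydrogen. Those hydrogens have little or no Lennard-Jones repulsion, so one close encounter can wreck a healthy run. Add Tang-Toennies damping between them and the induced dipoles (coul/tt in LAMMPS, usually b = 4.5 per Å and c = 1). If it's already on, check that both it and Thole damping cover your new atom types.

To confirm, restart shortly before the crash and dump every step, including Drudes. Look for the first particle to misbehave. Core-Drude distances should stay around 0.1 Å or less, and one running past 0.3 Å towards a hydrogen settles it.

If it heads for an atom in its own anion, check your exclusions, intramolecular screening and polarizabilities. If the cores jump first, look for a torsion defined through a nearly linear angle and remove it. If the Drude temperature instead creeps well above 1 K, check the thermostat groups and try 0.5 fs. A larger communication cutoff only helps if all the bonds still look normal at the crash.

Should damping not be enough, add a small repulsion between the hydrogens and acceptor atoms, checked against a DFT ion-pair scan. Resume from well before the failure, save restarts every 10 ps, and get a few clean nanoseconds before trusting the fix.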